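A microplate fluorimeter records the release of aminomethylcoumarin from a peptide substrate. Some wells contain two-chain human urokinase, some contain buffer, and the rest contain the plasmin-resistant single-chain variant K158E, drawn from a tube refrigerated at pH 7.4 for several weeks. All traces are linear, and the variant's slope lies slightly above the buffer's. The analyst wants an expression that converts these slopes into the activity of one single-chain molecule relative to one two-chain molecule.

Dividing blank-corrected slopes per mole assumes that K158E stays uncleaved, but urokinase apparently cuts after Glu158 during refrigeration. With cleaved fraction a and relative intrinsic activity r, the contributions add:

Slope ratio = r(1 − a) + a ≈ r + a.

Since r is at most a few thousandths, even 1% cleavage dominates. Therefore minimize a by storing fresh protein in 10 mM benzamidine, removing this inhibitor by size exclusion just before each plate, and reading immediately. Evidence for cleavage and lasting protection is thin, so confirm that the ratio stays constant from day zero.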